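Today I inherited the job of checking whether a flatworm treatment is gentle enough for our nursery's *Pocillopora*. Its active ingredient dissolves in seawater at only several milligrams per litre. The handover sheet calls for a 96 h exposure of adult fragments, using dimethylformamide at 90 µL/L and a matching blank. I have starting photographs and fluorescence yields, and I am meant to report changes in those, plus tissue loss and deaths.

Would that blank reveal stress? I doubt it. This much solvent can make *Montipora digitata* expel digestive filaments without shifting anything I am recording. That evidence is narrow, and I don't know about *Pocillopora*.

I'll avoid solvent by stirring excess compound in seawater, in glass, for 48 h at test temperature. After an hour's settling, I'll pipette off the clear central 80%, dilute it and measure concentrations. Should solvent prove necessary, I'll stay at or below 6 µL/L and compare filament ejection in solvent and seawater blanks under our stereomicroscope.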